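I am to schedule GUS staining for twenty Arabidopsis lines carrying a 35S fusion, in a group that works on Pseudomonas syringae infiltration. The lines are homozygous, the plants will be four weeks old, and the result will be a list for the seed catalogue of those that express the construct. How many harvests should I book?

A single harvest would describe each line in just one condition. That becomes risky when the reading is carried over to another condition, where a protein may be made or destroyed at a different rate. In infiltrated leaves, 35S output can fall, hold or rise within about a day, with labs disagreeing for unknown reasons. Anyone claiming overexpression there has to check those leaves against infected wild type.

My list makes no such claim, though. It only records which lines express, and healthy leaves answer that adequately. I'll book one harvest, stain untreated leaves from several plants per line beside a wild-type negative control, and catalogue the positives.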